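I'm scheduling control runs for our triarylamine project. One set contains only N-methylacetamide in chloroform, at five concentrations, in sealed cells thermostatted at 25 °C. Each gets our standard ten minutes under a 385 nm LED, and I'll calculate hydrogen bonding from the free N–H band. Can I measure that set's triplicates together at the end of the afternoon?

Solvent loss during the wait would be most people's worry, but your cells are sealed. You are also reading a whole deficit as one process, which overcounts if another contributes, much as ATP already carried by a purified protein gets counted as newly bound. With triarylamine amides, a few percent of photogenerated radicals alters many more molecules' spectra, probably by mixed-valence association, so bonding becomes an upper bound and radical decay makes timing matter.

That takes something the lamp can oxidise. This set contains no triarylamine, and neither solute nor solvent absorbs at 385 nm. Go ahead and batch it. Prepare three independent solutions per concentration, measure them at 25 °C, and convert free N–H loss to bonding as usual, against a fully dissociated reference.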